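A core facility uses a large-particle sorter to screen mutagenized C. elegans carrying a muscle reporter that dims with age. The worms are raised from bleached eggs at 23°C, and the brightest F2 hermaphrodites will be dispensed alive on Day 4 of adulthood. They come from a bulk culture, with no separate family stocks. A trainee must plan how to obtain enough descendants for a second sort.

**1. Why might a successful sort yield few larvae?**

Whatever instrument picks them, Day 4 hermaphrodites have little sperm left. They need young males, and even mated animals have small broods. A short FUdR treatment as adulthood begins can increase that yield, so excluding the drug to protect fertility can backfire.

**2. How should the trainee prepare and breed the worms?**

He should expose the whole culture to 25 µM FUdR at 48 hours after bleaching and wash it onto seeded, drug-free plates at 72 hours. Withdrawal matters because continued exposure prevents hatching. At 144 hours, he should sort without azide and pool the bright animals with unmutagenized Day 1 males carrying the reporter. Their F2 receive the same pulse before the second sort.

**3. How large a gain should he expect?**

The evidence is too sparse to promise a figure. He should test pulsed and untreated parental worms, both mated and unmated, recording viable offspring per animal and the proportion that breed. Those values determine how many worms to dispense.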